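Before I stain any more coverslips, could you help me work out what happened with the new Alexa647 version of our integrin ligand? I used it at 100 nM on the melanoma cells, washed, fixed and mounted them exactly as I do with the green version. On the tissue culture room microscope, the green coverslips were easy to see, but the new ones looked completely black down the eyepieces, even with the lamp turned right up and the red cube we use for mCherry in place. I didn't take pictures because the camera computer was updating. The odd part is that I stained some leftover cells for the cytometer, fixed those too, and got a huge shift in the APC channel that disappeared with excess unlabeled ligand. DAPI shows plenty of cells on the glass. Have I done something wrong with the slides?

Your slides are probably fine. Alexa647 emits at around 670 nm, where our eyes are very insensitive, so even bright staining usually looks black down the eyepieces. The mCherry cube is also a poor match for it. Your flow result shows that the ligand binds specifically and that the signal survives fixation.

Before staining more, image the same coverslips with a monochrome camera and a Cy5 cube, or on a confocal with a 633 or 640 nm laser, collecting roughly 655 to 720 nm. Focus using DAPI, then start with a camera exposure of 200 to 500 ms. Avoid color cameras, whose infrared filters often cut the signal. Keep the slides dark at 4 °C meanwhile, and choose fields you haven't had under the full lamp.

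If they still look blank, put some of the stained flow cells on a slide, preparing fresh ones if necessary. If those are invisible too, check the filters and light path. If they're bright, stain one new coverslip and image it in PBS before and after mounting, since some mountants, notably classic Vectashield, can dim Alexa647. ProLong Diamond is a good alternative. Include a coverslip with excess unlabeled ligand to show you the true background.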